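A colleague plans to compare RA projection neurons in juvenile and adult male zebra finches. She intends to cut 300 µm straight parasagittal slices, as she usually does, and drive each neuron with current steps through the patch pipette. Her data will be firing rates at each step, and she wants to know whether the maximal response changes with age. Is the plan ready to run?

The cutting plane deserves a trial run when the measurement is the total strength or number of HVC inputs. In that work, straight slices may give smaller maximal synaptic currents than slices tilted by 26°, so the two should be compared in birds of the same age.

Here, however, the drive comes through the pipette. Her maximal response is a firing rate that requires no stimulation of the HVC tract, so recruiting more of that tract would add nothing. She should go ahead with straight parasagittal slices at both ages.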